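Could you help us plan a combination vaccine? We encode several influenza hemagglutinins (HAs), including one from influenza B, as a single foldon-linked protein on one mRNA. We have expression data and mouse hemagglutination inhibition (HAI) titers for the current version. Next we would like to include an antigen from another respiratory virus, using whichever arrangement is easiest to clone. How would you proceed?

Fix B HA directly after the signal peptide, follow it with the influenza A HAs, and append your new antigen at the C-terminus. Cloning by convenience could leave a domain upstream of B, which can reduce HAI against B and sometimes the next HA. Keep foldons between antigens, since repeats are tolerated, but do not count on them or long linkers to prevent that loss.

This default has only limited support in mice. Immunize alongside your current fusion, measure HAI for every strain and, if possible, test an unfamiliar antigen at both ends.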